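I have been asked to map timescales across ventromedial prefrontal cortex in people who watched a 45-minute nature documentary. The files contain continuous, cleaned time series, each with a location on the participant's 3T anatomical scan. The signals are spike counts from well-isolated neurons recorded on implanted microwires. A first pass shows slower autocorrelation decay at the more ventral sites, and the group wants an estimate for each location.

Slow ventral sites would worry me in smoothed BOLD data, where poor signal near the sinuses can behave like slow noise. Findings on that are mixed, so there I would check decay against temporal signal-to-noise ratio before adjusting and replicating the map.

But these are spikes recorded on wires. The MRI supplies only their positions, and susceptibility dropout cannot enter the time series. I will compute each neuron's autocorrelation, fit the usual exponential with an offset, and summarize by location, accounting for neurons that share a participant.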